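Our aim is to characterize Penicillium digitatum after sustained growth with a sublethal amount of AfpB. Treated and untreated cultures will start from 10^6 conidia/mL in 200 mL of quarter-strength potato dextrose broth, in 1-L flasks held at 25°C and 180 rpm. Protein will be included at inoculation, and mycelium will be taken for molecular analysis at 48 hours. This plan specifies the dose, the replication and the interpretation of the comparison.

Dose selection will rest on harvested flask biomass. A conventional quarter-MIC treatment is unsuitable as a default, because these conditions leave at least one strain without measurable growth at a sixteenth of the reported 4 µg/mL plate value.

Our starting concentration will be 0.03 µg/mL. We anticipate roughly 0.05 g of fresh mycelium per flask, about 5% of the untreated yield. A preliminary treated and untreated pair will show whether our strain matches that expectation. Should the treated harvest be inadequate while the control is normal, we will try successive halvings of the dose in replicate.

Flasks per sample will equal the required mass divided by the measured yield, rounded up. Each independent pool will count as one replicate.

Differences will be interpreted as the combined outcome of AfpB exposure and restricted growth, which this design cannot disentangle. Any question about the acute response will require separate 48-hour cultures given 1 µg/mL for 1 or 3 hours. For the primary comparison, we will adopt 0.03 µg/mL if the preliminary harvest meets the assay's needs.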